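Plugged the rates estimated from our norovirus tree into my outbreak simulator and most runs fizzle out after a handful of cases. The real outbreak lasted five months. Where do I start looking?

Start by checking how often the runs should fizzle, because nothing may be wrong. In a simple stochastic SIR model, an outbreak started by one case dies out early with probability about 1/R0, or two thirds of the time at an R0 of 1.5. You sequenced an outbreak that survived. Run 1,000 simulations and compare only those that take off with your observed size and duration.

If extinction is well above 1/R0, check how the rates were transferred. Tree estimates are usually per year, while simulators often use days. Beta may or may not already be divided by population size, and dividing twice kills transmission. BEAST's becoming-uninfectious rate normally includes sampling, so adding sampling again removes cases too quickly. The quickest test is to count secondary infections from the index case across runs, which should average close to your estimated R0. If that matches, look for superspreading in the simulator, which raises extinction at the same R0.

Use whole rows from the posterior log, including population size, since separate medians of correlated parameters can make a poor combination. BEAST2's birth-death SIR model (v2.1.3, default priors) can put the population too high and beta too low, so pairing its beta with your own headcount can push R0 below one. That bias may not apply to your setup, so check by refitting sequences simulated with known values.

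If the surviving runs are still too small or short, a constant-rate fit may have averaged growth and decline into a reproduction number near one, so try a skyline fit. In a hospital or care home, five months also suggests turnover of susceptibles or repeated introductions, which the simulator would need to include.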